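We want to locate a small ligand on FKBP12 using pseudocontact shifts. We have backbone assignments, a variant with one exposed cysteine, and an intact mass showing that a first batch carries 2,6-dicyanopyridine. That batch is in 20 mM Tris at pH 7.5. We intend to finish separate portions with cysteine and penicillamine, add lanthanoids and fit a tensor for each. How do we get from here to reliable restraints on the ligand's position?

Finish the tags in **0.5 M aminothiol with 300 mM NaCl**, and verify double addition before collecting shifts. This follows from working backwards from the restraints.

Locating the ligand requires a tensor, which requires a metal held at a defined site. That site is complete only when both nitriles have condensed with aminothiol. Analogy with other cyanopyridines suggests that millimolar reagent will do, but this reaction is much slower and depends on salt. In your buffer, 10 mM cysteine would probably convert nothing overnight. Salt alone should give one addition, the usual stopping point below 100 mM aminothiol. You therefore have to raise both.

Each addition has a fixed mass, so the gain over untagged protein is:

Δm = 127 + 104n Da for cysteine, or 127 + 132n Da for penicillamine.

You need n = 2, which leads to this procedure.

1. For fresh batches, reduce the protein, remove the reductant and react it at 50 µM with 250 µM 4-fluoro-2,6-dicyanopyridine overnight (pH 7.5, 25 °C).
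2. Transfer all conjugate, including your existing batch, into 50 mM Tris-HCl with 300 mM NaCl, removing leftover reagent.
3. Keeping those concentrations, incubate 50 µM protein with 0.5 M aminothiol and 10 mM TCEP for half an hour at 25 °C, with the pH adjusted to 7.5.
4. Calculate n from the intact mass. If it is below two, recheck salt and aminothiol first.
5. When n = 2, exchange into low-salt NMR buffer. Calculate concentration as A₂₈₀/[(εprotein + εtag) × path length], where εtag is 6850 M⁻¹ cm⁻¹ for cysteine or 5400 for penicillamine.
6. Add about 0.6 lanthanoid equivalents, since substantially more risks broadening and precipitation.

The two tags give different tensors and thus complementary ligand restraints. Salt may act by screening charge repulsion, but this is untested and the effect's size may vary, so let the mass decide when to proceed.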